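What else comes in a jar of dried algae? Ground up unwashed, the powder can seem far more toxic to cultured cells than it does after rinsing. Something removable, possibly dried growth medium, enters the extract, and the species is blamed. In general, a material's manufacturing history can cause effects that we attribute to its name.

**Exercise**

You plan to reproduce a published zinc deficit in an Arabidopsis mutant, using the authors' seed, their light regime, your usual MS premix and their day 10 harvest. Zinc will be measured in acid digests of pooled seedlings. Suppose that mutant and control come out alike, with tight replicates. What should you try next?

**Solution**

One ingredient matches the original only in name, and replication cannot reveal what its maker put in or left out. The MS powder corresponds to the dried algae, and the zinc deficit to their apparent toxicity. If the authors' medium held something that yours lacks, you could wrongly dismiss a real phenotype.

The known candidate is citrate. It is absent from the MS formula, but one premix contains 50 µM, and it can lower seedling iron and produce genotype differences in zinc.

A soluble premix cannot be rinsed, so build the baseline from individual salts. Add 0, 0.5 or 1 mL of 100 mM citrate per litre, adjust each to pH 5.7, and sow both genotypes on all three and on the authors' product. If citrate is responsible, adding it should restore the deficit.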